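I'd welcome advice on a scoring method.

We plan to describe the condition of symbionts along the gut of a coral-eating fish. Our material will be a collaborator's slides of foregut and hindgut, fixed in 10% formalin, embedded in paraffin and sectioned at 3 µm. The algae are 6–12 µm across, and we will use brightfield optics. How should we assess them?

Before settling for appearance in processed material, I ask whether a more direct signal could remain, as sequenceable DNA does after an alkaline extraction expected to ruin it. Indeed, whole symbionts fixed alive in formalin reportedly still exclude trypan blue, unlike those that died earlier.

Exclusion, however, needs a closed boundary between the dye and the cell's interior. Your sections are thinner than the smallest cells, so every cell has been cut open, whatever its former state. Use ordinary histology. Score the profiles as intact or degraded from their outlines and organelles, compare gut regions within each fish, and report the result as structural condition.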